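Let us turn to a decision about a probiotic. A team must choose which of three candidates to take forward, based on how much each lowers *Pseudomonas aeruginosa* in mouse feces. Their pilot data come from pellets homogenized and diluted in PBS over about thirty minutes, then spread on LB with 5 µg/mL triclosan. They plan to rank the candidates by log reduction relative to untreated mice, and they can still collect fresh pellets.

A log reduction is trustworthy only if both groups are counted with equal efficiency, and here they may not be. This species ordinarily tolerates triclosan, and it survives PBS. But put it in PBS for half an hour, and many living cells can then fail to form colonies on LB-triclosan. The undercount in feces ranges from negligible to more than tenfold, depending on strain.

You might hope that the error cancels. Unfortunately, it also seems to depend on plating density. A probiotic that thins the population could thereby lower recovery and get too much credit. You need fresh counts, and here is how you get them.

First, change the agar to Vogel–Bonner minimal medium without triclosan, which selects by metabolism. This is the step that matters most. If you must keep triclosan, use LB broth for every wash, homogenization and dilution, work quickly, and keep everything cool. That route still needs validation in feces.

Second, test your choice. Take three independent cultures of each strain, process them in both PBS and LB at your real timing and temperature, and plate on plain LB and your selective agar. Selective counts divided by plain counts should be near one. A control that never meets PBS will miss the problem. Also plate feces without *P. aeruginosa*, including from probiotic-fed mice, to confirm that background is suppressed.

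Third, weigh each pellet, homogenize it in 1 mL, transfer 20 µL into 180 µL serially, and plate several dilutions. Counts should fall about tenfold per step. Distrust a lawn followed by an almost empty plate.

Fourth, calculate CFU/g as colonies × dilution factor × homogenate mL ÷ (plated mL × sample grams). Subtract each treated group's mean log₁₀ CFU/g from the untreated mean, and rank the candidates.

Do run those controls, because the evidence comes from a single laboratory and the mechanism is unknown.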